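A neuroscientist would naturally assume that mice engineered to lose cells expressing both Tmem119 and Cx3cr1 will lose only brain microglia. Yet lung interstitial macrophages express both genes, and disappear at lower systemic doses of the depleting agent than microglia do.

A microscopist might similarly trust QUMA-1, a dye selective for four-stranded RNA in human cells. In fixed malaria parasites, much of its glow comes from DNA, so total brightness overstates the RNA. In each case, a reputation earned in one setting conceals a second target in another.

**Exercise**

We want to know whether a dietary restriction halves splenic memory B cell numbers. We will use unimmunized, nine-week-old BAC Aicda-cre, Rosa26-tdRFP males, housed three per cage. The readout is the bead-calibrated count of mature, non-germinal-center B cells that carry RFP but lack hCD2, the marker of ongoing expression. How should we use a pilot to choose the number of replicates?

**Solution**

The calculation assumes that everything marked is the target, and any second source will dilute the effect. RFP corresponds to the gene pair or the dye. The counterpart of lung cells and parasite DNA is the naive B cell, which can be permanently labeled during development and later passes every maturity gate.

Such cells can be the majority in young, unimmunized mice. If they were, say, four fifths of the count and unaffected by diet, halving memory would lower the total by just a tenth. An experiment sized for a halving would probably miss it.

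Findings differ among laboratories, so first use the pilot to compare labeling in transitional T2 and mature non-germinal-center cells in each mouse. Similar percentages mean that RFP alone barely selects memory. Then redefine the endpoint as labeled IgM⁻IgD⁻ cells, preferably IgG⁺ or IgA⁺, acknowledging that unswitched memory is omitted. Calculate the number of cages from the mean and between-cage variation of that smaller count.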